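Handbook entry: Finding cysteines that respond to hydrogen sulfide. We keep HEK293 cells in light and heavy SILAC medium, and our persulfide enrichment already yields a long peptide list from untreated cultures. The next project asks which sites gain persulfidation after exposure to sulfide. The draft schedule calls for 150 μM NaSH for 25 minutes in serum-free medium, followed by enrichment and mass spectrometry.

Pilot the NaSH pulse beside a polysulfide before committing to it.

1. Compare NaSH with vehicle, because brief pulses can leave almost no sites measurably increased, even where polysulfide or hours of GYY4137 raises most.
2. Include 200 μM Na₂S₄ for 30 minutes to show that the assay detects induction.
3. Read ratios, since untreated cells also yield peptides. If only Na₂S₄ shifts them, NaSH gave no detectable induction. If neither does, troubleshoot.
4. Recheck each cell line, because labs disagree. Sulfide salts can raise total persulfidation in other cells over 1 to 24 hours, for reasons still untested.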